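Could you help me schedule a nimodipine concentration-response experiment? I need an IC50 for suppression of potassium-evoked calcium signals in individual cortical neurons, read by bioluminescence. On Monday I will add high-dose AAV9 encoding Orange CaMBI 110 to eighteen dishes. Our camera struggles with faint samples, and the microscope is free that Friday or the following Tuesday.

Most people would choose Tuesday to gain brightness. However, overexpressed Orange CaMBI 110 collects into fluorescent puncta, leaving cells dim in bioluminescence and unresponsive, which could masquerade as drug block.

Take Friday, day 4, because even Saturday may be too late. Evidence for that cutoff is limited, so inspect fluorescence daily from Thursday. Before dosing, confirm that a sister dish looks diffuse and brightens with potassium. Reject punctate neurons before opening their traces, report the proportion rejected, and fit your IC50 to the remainder. For a Tuesday backup, transduce fresh dishes on Friday.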